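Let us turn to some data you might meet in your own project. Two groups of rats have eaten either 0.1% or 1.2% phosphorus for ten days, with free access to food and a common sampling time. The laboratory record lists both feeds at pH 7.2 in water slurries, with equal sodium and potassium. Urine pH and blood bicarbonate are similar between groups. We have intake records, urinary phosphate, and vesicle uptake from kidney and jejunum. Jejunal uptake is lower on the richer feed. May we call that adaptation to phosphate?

Yes, we may, and I want you to see why. This kind of comparison goes wrong when someone raises phosphorus with a dihydrogen salt alone. Over the range we have here, that adds roughly 280 mmol of acid per kilogram of food, and giving the controls sodium chloride does nothing to match it. You would then need to remake the diets with a blend of monobasic and dibasic salts before crediting phosphate, particularly if intestinal uptake had gone up.

Now look at our record. The feeds have the same pH and the same sodium and potassium. The urine and blood measurements give no sign of unequal acid loads either. That problem is absent, so we carry on with the ordinary analysis.

First, multiply the food eaten by its phosphorus content, and confirm that the groups really consumed different amounts.

Second, look at the kidney. High phosphate should lower renal uptake and raise urinary phosphate, which tells you that the treatment worked.

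Third, calculate sodium-dependent jejunal uptake by subtracting uptake without sodium from uptake with it. Express the answer per milligram of protein, at the same incubation time throughout.

Fourth, average the technical replicates for each independent preparation, and compare the groups, giving the difference and its confidence interval. Three filters from one rat still count as one rat.

Finally, write your conclusion, which is that ten days of high dietary phosphate lowered sodium-dependent uptake in jejunal vesicles. Include the diet composition and feeding schedule. Do not stretch that to total absorption, because vesicles tell you nothing about what passes between cells.

You will find that laboratories report mixed intestinal responses, and acidity is an unproven explanation for their disagreement. Check their salts and schedules when you compare your findings with theirs, and confirm the direction in your own animals. Nothing in today's data calls for a new diet.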